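**Handout: choosing a sample size**

After months in cold storage, algae can still give a respectable value of Fv/Fm, a fluorescence ratio used to judge photosynthetic health. Yet under light they may show no measurable electron transport. The ratio describes the potential of the remaining machinery, without testing whether it keeps working.

Gene editors can insert a corrective gene beside a fluorescent reporter that has its own promoter. Many cells may then glow while making almost no corrective protein, possibly because the reporter's promoter suppresses the native one.

Both signals confirm a prerequisite, while the outcome depends on something more.

**Exercise**

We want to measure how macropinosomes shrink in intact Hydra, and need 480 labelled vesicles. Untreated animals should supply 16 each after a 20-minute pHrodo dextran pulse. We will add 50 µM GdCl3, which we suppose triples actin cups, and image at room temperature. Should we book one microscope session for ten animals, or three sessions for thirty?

**Solution**

The smaller booking converts a gain in precursors into a gain in products, which fails if the extra precursors never finish. Cups correspond to the fluorescence ratio and the glowing reporter, and filled vesicles to electron transport and corrective protein. Ten animals would probably supply about 160 vesicles, a third of the requirement.

Book for thirty. In intact Hydra, this dose markedly increases cups but gives no detectable increase in filled macropinosomes after a 20-minute pulse. Cups may stall or abort, or poor acidification may hide vesicles from the dye, and the explanation is unresolved. The evidence is limited and allows a modest gain, but you cannot budget on one. Divide the target by the control yield for the same imaged area, giving 480/16 = 30. Reduce that only if treated animals retain more labelled vesicles than controls pulsed and washed alongside them.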